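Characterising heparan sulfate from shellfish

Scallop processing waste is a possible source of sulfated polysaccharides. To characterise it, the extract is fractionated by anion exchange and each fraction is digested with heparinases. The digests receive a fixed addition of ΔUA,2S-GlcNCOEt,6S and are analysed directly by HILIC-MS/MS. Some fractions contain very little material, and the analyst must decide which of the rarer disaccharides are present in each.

A peak with the correct retention and fragments does not prove that a disaccharide came from the scallop. The internal standard may itself supply signal, particularly for its close relative ΔUA,2S-GlcNAc,6S. This analyte can consequently require some ten times more material than even the labile trisulfated species. Neither the cause nor the generality of the effect is settled, so each lot needs testing.

Presence is therefore judged against a blank containing the internal standard. Open the sequence with solvent and several such blanks, and inspect every analyte channel. Test a second spike concentration to establish whether any background scales with it. Adopt the lowest concentration giving reproducible areas throughout.

For each disaccharide, divide summed fragment area by internal standard area and regress this ratio on amount, including several standards from 0.025 to 0.25 pmol. The detection limit is approximately 3.3 times the standard deviation of the blank ratios, divided by the slope. Verify it with replicate dilute standards. Subtract the mean blank ratio from each fraction's ratio, divide by the slope, and record results below the limit as not detected.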